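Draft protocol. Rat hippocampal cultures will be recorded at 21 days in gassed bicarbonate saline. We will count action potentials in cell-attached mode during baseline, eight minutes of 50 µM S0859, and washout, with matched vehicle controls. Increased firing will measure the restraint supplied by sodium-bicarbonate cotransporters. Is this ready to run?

Comments. The inference rests on one inhibitor, and vehicle and washout cannot reveal a second action that also moves the readout. In autophagy assays, long inhibitor exposures can alter reporter spots even in cells incapable of autophagy, possibly by disturbing other processes.

Here the other influence on spike counts is synaptic inhibition, whose loss would masquerade as transporter restraint. In culture, 50 µM S0859 can silence postsynaptic GABA-A responses within minutes, leaving glutamatergic currents intact. Revise as follows.

1. Measure whole-cell conductance evoked by 30 µM isoguvacine in tetrodotoxin, before and after eight minutes of drug or vehicle.
2. If it drops, report that receptor and transporter effects are unresolved.
3. Test transporter knockdown, and claim involvement only if firing rises with GABA-A conductance preserved.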